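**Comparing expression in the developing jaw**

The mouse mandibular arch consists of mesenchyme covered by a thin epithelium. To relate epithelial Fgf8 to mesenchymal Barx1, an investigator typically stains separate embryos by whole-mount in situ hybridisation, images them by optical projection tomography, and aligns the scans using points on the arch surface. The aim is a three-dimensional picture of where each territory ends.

The most consequential choice is how to detect the epithelial gene. Anatomy is recorded through autofluorescence, which dense NBT/BCIP blocks. A specimen that photographs beautifully may therefore lack the very surface needed for alignment. Intuition suggests that its signal would be displaced outward, away from the mesenchyme. The error to expect is inward spread, producing false overlap with Barx1. This behaviour is known from the limb ridge and has not been quantified, so its extent in the jaw must be checked directly.

1. Scan specimens developed for different times, and select staining that reveals expression while preserving continuous autofluorescence.
2. Where the landmark epithelium expresses strongly, substitute a peroxidase-linked antibody and fluorescent tyramide amplification. Exclude glutaraldehyde, which raises background.
3. Prepare unstained references of the same stage in 4% paraformaldehyde with 0.2% glutaraldehyde, since extra autofluorescence helps here.
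4. Mark the epithelial surface, the junctions with neighbouring structures and proportional positions along the arch axes. Fit a thin-plate spline to the anatomy, verify the match, and transfer the same transformation to the expression channel.
5. Combine about four or more specimens for any unfamiliar pattern. A voxelwise median is conservative and resists outliers, whereas a mean gives fuller extent but favours dark specimens. Shared displacement survives both.
6. Map a pair known to be confined to opposite sides of the epithelial boundary. Overlaps about as deep as theirs are unresolved and require unwarped scans, sections or double labelling.

Fluorescence may narrow the false overlap, but it does not make warped data reliable for assigning expression to thin neighbouring layers. Existing dark scans remain useful for broad territories, provided overlap next to stained epithelium is marked as probably artefactual. Because chromogenic signal understates high expression, intensity should serve only to describe gradients within a specimen.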